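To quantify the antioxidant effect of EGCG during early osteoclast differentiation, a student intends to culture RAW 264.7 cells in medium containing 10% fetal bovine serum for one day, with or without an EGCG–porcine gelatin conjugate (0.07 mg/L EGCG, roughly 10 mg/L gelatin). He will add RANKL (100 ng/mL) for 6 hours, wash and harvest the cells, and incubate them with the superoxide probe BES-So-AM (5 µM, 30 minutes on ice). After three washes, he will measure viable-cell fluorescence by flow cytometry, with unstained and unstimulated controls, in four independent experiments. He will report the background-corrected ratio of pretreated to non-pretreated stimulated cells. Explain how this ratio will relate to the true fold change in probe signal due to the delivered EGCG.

A misleading ratio with satisfactory controls would most plausibly arise from something that accompanies EGCG into the pretreated wells. Unstained cells establish autofluorescence and unstimulated cells establish the RANKL response, but neither separates EGCG from its gelatin carrier.

Direct scavenging by gelatin would require it to compete with the probe and cellular superoxide dismutase. Gelatin is a poor scavenger, and 10 mg/L is only about 0.3% of the roughly 3 to 4 g/L of protein supplied by the serum. The cells are also washed before an intracellular probe is loaded, so little carrier remains where the signal is generated. An appreciable contribution by this route is implausible.

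The carrier could instead alter the response to RANKL, through adhesion receptors or contaminating endotoxin. However, serum already supplies abundant adhesion proteins, and a little soluble denatured collagen is a weak additional stimulus. Endotoxin depends on the lot, and a heavily contaminated one could activate these macrophages, but low-endotoxin gelatin diluted this far should contribute little. A gelatin-only well would document this, although there is no particular reason to expect a substantial effect.

Loading on ice slows ester cleavage and superoxide production, so it may weaken the signal. Both groups receive the same handling, however, and a common proportional loss cancels after autofluorescence is subtracted. It would become a problem only if stained cells barely exceeded background or the RANKL response disappeared, and the planned controls would reveal either outcome.

The background-corrected ratio should therefore approximate the true fold change in probe signal due to the delivered EGCG, within experimental scatter and without a substantial carrier bias. A ratio of 0.7, for example, would indicate about 30% less signal. With unstained fluorescence as the background, this describes the total probe signal in stimulated cells, including its basal component, and need not equal the fold change in absolute superoxide concentration.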